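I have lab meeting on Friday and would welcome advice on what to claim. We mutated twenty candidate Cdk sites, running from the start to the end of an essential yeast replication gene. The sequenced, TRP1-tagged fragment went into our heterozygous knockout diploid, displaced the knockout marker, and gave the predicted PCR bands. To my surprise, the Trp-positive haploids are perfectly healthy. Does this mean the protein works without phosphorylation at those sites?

Hold that claim until you have sequenced the whole gene from the healthy haploids, using several independent transformants. Your checks place TRP1 correctly, but the remaining wild-type chromosome could have erased some mutations during integration. Inspect all twenty positions, and call any reverted site untested. If losses recur, put the complete allele with its native promoter on a centromeric plasmid, recover knockout spores carrying it, and sequence again. Compare them with a wild-type plasmid control. Healthy growth then shows that phosphorylation at the verified sites is dispensable under your conditions.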